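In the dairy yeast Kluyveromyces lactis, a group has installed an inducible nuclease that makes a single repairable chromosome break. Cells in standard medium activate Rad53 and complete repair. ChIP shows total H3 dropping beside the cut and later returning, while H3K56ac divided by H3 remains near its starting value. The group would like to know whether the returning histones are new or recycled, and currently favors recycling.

**1. Why is it too early to choose recycling?**

New histones that quickly lost their acetyl groups would give the same trace. This appears to happen in Saccharomyces cerevisiae through sirtuin activity. Support comes from a single repair system, so it needs testing in K. lactis.

**2. Does Rad53 activation guarantee that the mark survives?**

It does not. Although checkpoint signaling can lower the sirtuin Hst3, that cannot be relied on to protect H3K56ac after one repairable break.

**3. Which experiment would expose hidden deposition?**

Divide a culture and give half nicotinamide before H3 starts returning, leaving it in thereafter. Try 25 mM, and verify sirtuin inhibition with a bulk H3K56ac blot. Monitor repair in both halves and collect frequently as the product appears, because a late sample may miss the peak. Using shared chromatin for both antibodies, work out (H3K56ac IP/input)/(H3 IP/input) against time zero, roughly 0.6 kb from the break and at an intact locus. A short-lived increase seen only at the treated break favors new histones that are normally deacetylated rapidly.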